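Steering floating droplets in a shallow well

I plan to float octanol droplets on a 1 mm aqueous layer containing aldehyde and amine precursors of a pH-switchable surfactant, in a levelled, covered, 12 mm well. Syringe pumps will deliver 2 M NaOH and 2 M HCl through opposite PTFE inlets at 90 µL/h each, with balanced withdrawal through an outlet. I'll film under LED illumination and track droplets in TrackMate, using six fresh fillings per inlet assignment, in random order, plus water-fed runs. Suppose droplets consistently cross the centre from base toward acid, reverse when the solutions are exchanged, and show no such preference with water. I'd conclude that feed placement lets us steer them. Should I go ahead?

Some rough numbers help here. A 12 mm well filled to 1 mm holds about 110 µL, and the feeds add 180 µL per hour, so we replace one well volume in roughly 40 minutes. Precursors will wash out and salt will accumulate, which could weaken the response over time. Fresh fillings reset that drift, however, and it would hardly create consistent crossings that reverse with the feeds.

Could the apparatus choose the direction for us? A curved meniscus, slight tilt, uneven illumination or suction toward the outlet can all move a floating droplet. Those biases stay with the hardware when we exchange the solutions, and should also appear with water. Requiring droplets to cross the centre further separates directed travel from simply settling at the middle of the meniscus.

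The more serious candidate is something that follows the solutions and disappears with water. Both feeds are denser than water, with the base at roughly 1.08 g/mL and the acid at 1.03, so they can drive circulation even in a shallow layer. Neutralisation also releases roughly 3 mW, which could add thermal surface flows. Either effect might carry droplets in a direction that reverses on exchange, without the surfactant switching at all. Our controls would not separate those mechanisms from a pH-driven surface tension gradient. But we are only claiming that feed placement steers the droplets, and that remains true if the feeds act through density or heat. These alternatives would matter if we went on to attribute the motion specifically to the surfactant.

I would go ahead as planned. Given the stated crossings, reversal and lack of preference with water, I am quite confident that the risk of wrongly concluding we can steer droplets in this well is low.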